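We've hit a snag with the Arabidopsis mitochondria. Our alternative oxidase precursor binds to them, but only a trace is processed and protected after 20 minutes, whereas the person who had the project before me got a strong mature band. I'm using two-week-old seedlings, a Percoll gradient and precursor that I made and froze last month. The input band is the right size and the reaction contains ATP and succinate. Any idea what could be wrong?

My best bet is that your mitochondria have a weak membrane potential, since binding survives that but import doesn't. Succinate won't rescue damaged organelles. Grind briefly in cold buffer containing BSA, PVP and ascorbate or cysteine, wash out the Percoll thoroughly, and import within a few hours. Don't use frozen mitochondria.

Next comes the precursor, which can lose import competence in storage while looking perfect on a gel. Translate it fresh in reticulocyte lysate, as wheat germ products often import poorly. The third possibility is the energy mix, so make it fresh with about 5 mM succinate, 1 mM NADH, 0.75 mM ATP and 0.2 mM ADP, and check the pH.

To separate these, import old and fresh precursor into one new prep for 20 minutes at 25°C, with and without 1 µM valinomycin in buffer containing KCl. Shake gently to keep them aerated, and split each sample for proteinase K treatment. If only the fresh precursor works, storage was the problem. If both fail, look for uncoupler-sensitive safranin quenching or ADP-stimulated respiration. A good mature band that disappears with protease points instead to damaged membranes or overdigestion.

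If the mitochondria prove poorly coupled, try a smaller, faster prep, and test a little of the crude pellet too. Import there, but not after Percoll, puts the fault in the gradient or washes.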